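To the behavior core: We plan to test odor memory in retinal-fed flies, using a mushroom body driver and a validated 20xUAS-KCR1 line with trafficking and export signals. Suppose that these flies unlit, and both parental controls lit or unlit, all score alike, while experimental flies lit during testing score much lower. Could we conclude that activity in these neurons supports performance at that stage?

High expression with enhanced membrane delivery raises the question of whether the tool disturbs neurons before it is used. With Aion, the same design can depress unlit larval behavior, for reasons not yet proven, so that the neurons' role is underestimated.

That error requires an abnormal baseline. KCR1's validated 20xUAS lines are the appropriate starting point for this opsin, and in your supposed result the unlit flies remember as well as their genetic controls. Light alone also leaves those controls unaffected. You could therefore draw the usual conclusion. Keep the line, and report that inhibiting these neurons during testing impairs memory performance.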